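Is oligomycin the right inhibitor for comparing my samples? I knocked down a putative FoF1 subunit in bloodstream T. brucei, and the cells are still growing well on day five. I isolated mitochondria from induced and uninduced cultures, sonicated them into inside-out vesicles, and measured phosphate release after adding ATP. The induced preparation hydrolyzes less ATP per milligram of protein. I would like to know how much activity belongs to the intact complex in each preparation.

Yes, use oligomycin. It discriminates poorly when you screen living cells by viability, where spare capacity masks partial enzyme loss. There, blocking the ADP/ATP carrier with carboxyatractyloside works better.

Your vesicles are inside out, so ATP reaches the enzyme without the carrier, and you measure turnover directly. Assay each preparation with saturating ATP, with and without saturating oligomycin, keeping phosphate release linear with time. Subtract the inhibited rate from the total and compare that difference per milligram. Free F1 is insensitive to oligomycin, so the difference reflects the coupled complex.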